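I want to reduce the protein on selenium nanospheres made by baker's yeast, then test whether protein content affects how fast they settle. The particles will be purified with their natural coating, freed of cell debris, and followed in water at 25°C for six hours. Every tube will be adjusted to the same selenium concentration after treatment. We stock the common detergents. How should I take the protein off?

Unequal recovery would be the usual concern, but matching the selenium concentrations afterwards takes care of that. I would look harder at the fact that you are removing one ingredient from a layer that also keeps the particles suspended. Any wash may disturb other ingredients, and which ones go probably matters more than the total lost. Choosing the softest reagent therefore gives no assurance that the particles will stay separate.

In your experiment, clusters would tend to sink faster, and you might credit protein loss for something the detergent did to another part of the coat.

Bacterial selenium particles give grounds for suspicion. On those, 2% Triton X-100 removes less of the lipid-rich cap than boiling 10% SDS, usually taking little protein, yet can cause more aggregation. SDS removes most protein, but diameter may either hold steady or climb as cap is lost, for unknown reasons. Laboratories disagree, and yeast particles may behave differently again, so choose by a pilot.

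Divide three independent batches among no treatment, 2% Triton at 27°C for 20 minutes, and 10% SDS at 100°C for 30 minutes. Wash all twice in water. Assay the pellets for protein, lipid and carbohydrate, keeping the supernatants separate. Then assess aggregation in its own right, by light scattering and several electron microscope fields. Adopt a treatment only if it both lowers protein and leaves the particles dispersed.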